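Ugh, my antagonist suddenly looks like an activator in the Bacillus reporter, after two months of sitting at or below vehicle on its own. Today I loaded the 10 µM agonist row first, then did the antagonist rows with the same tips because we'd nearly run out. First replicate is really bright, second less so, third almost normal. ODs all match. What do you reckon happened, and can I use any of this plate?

You almost certainly carried agonist over on the tips. Bright, less bright, then nearly normal is what you'd expect as they rinse out, and matching ODs argue against a growth effect. Just 0.1 µL of 10 µM in a 100 µL well gives 10 nM, plenty for a sensitive reporter.

I'd exclude every well those tips touched after the agonist, including the third replicate, since nearly normal doesn't mean clean. The agonist row is usable, as are any controls loaded earlier or with fresh tips, but the plate says nothing reliable about your antagonist.

If the tips also entered your antagonist stock or dilutions, treat those as contaminated. Repeat from an untouched aliquot with fresh tips, running vehicle, agonist alone, antagonist alone and both together in triplicate. Include the tube you used today too. If only that one activates, bin it. If the untouched aliquot does as well, check it by LC-MS before believing the result.

Next time tips are short, load vehicle first and agonist last, work from low to high concentration, and always change tips between compounds.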